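A condition held constant favours whichever candidate works best near it.

Zebrafish sperm, stripped of their membranes, can be restarted with ATP. Yet an ATP level that permits beating without calcium can leave them motionless in high calcium, for unknown reasons. Calcium takes the blame, although less ATP would let them beat.

Likewise, express two related proteins from one plasmid vector, and one may seem inherently scarce. In another vector the gap can close, possibly because the message's untranslated leader affects each coding sequence differently. Both verdicts depend on what was held fixed.

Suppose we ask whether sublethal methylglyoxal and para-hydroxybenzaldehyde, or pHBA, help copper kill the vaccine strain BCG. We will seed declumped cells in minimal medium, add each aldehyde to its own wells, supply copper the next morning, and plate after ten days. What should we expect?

The aldehydes are our two proteins, and the overnight wait is our vector or ATP level. That wait could make us discard a good sensitizer, and experience with a close relative points to methylglyoxal.

In *Mycobacterium tuberculosis*, timing can actually reverse the effect. Methylglyoxal sensitizes alongside copper but protects when given first, while pHBA sensitizes a day ahead and seems protective alongside. For BCG, that is only a suspicion. So test each aldehyde both 24 hours before copper and together with it, across several copper doses, with untreated and single-agent controls for each schedule.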